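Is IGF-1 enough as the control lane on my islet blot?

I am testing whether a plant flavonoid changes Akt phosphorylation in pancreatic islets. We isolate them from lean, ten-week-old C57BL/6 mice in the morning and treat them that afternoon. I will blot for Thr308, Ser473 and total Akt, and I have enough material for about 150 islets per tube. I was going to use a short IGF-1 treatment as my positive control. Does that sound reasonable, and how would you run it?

Yes, that is a sensible control. The time to worry is when you have cadaveric human islets that have been shipped and cultured. These can develop persistent mTOR/S6K1 feedback on IRS proteins, leaving Akt unresponsive to insulin or IGF-1 even without donor diabetes. Giving an mTOR-damping sensitizer such as MSDC-0160 alongside IGF-1 for 90 minutes can help there, although findings vary among labs and anyone using it should confirm it locally.

Your islets come from lean young mice and are used on the day of isolation. They have had no shipping or prolonged culture, so you have no reason to expect that chronic block. Go ahead with ordinary stimulation.

1. Allow the islets an hour or two at 37°C in your usual complete medium to recover from digestion.
2. Pick 150 intact islets per tube, matching their sizes across conditions.
3. Rinse them and hold them for about two hours in serum-free medium with roughly 5 mM glucose and 0.1% BSA to reduce background.
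4. Set up vehicle, IGF-1, flavonoid, and flavonoid plus IGF-1, keeping the solvent equal. The last tube will reveal effects that appear only during stimulation.
5. After your chosen flavonoid exposure, add 100 ng/mL IGF-1 to the appropriate tubes for about 10 minutes at 37°C.
6. Rinse promptly in ice-cold PBS, then sonicate in lysis buffer supplemented with phosphatase and protease inhibitors.
7. Blot equal amounts of protein. Calculate phospho-Akt over total Akt at each site, and report the fold change from vehicle within each isolation.

Look for a clear increase at both sites, and repeat with independent isolations. An extra tube pretreated with LY294002 will confirm that the increase depends on PI3K. Once IGF-1 works reproducibly, your control is established. Adding a sensitizer would only consume islets and complicate your reading of the flavonoid.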